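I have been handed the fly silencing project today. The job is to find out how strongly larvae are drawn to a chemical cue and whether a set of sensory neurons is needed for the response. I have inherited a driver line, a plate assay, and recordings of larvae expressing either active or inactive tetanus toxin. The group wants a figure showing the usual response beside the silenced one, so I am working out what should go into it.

None of these recordings establishes the usual response. Inactive toxin can itself blunt attraction, leaving larvae somewhere between normal and silenced. I need animals expressing neither toxin, so I will cross UAS-TNT to the driver's empty landing site line and run all three groups together in matched backgrounds. The non-expressing mean will be my normal value. Subtracting the inactive-toxin mean, with a confidence interval, will show any shortfall, for which there is no standard correction. Until then, I will mark the inherited control score as a possible underestimate.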